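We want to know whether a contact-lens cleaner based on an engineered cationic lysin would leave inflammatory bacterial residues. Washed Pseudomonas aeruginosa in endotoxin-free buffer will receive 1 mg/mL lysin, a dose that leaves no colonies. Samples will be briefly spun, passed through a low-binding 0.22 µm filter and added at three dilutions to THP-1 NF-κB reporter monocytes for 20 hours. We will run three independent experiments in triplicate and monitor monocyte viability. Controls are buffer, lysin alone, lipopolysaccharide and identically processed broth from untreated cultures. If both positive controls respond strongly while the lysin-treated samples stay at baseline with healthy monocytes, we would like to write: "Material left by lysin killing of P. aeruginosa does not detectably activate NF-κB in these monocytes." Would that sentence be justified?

The controls would establish that the reporter works, that lysin alone does not activate it, and that silence is not due to dead monocytes. The untreated broth would also show that some material shed by bacteria survives processing. The sentence, however, concerns everything left after killing, so it matters how much of that reaches the cells.

Loss of colonies does not mean that bacteria have dissolved. A cationic lysin can kill by permeabilizing the envelope and cutting peptidoglycan while leaving micron-sized carcasses or aggregates. These would retain much of the lipopolysaccharide and lipoprotein, and the spin and 0.22 µm filter would remove them by size, however low-binding the membrane. Washing has already discarded most previously shed material.

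The amounts suggest a second loss. Assuming a protein of about 30 kDa, 1 mg/mL is roughly 30 µM. An illustrative 10⁸ bacteria per mL, with a few million lipopolysaccharide molecules each, supply about 0.5 µM. Cationic protein would then be in roughly sixtyfold excess over anionic endotoxin, and could mask it or aggregate it into material that is filtered out. Testing three dilutions preserves that ratio and cannot restore anything removed. Neither positive control contains lysin, so both could respond strongly despite these losses.

A baseline result could therefore arise even if killing left abundant inflammatory material. This matters for a cleaner, because carcasses could adhere to a lens and reach the eye after excess lysin has been rinsed away.

The sentence would not be justified, since the present design supports a claim only about the filtrate. I recommend two additions before making the broader claim. Test the whole killed suspension, unspun and unfiltered, beside an equal number of heat-killed bacteria. Also spike a modest dose of lipopolysaccharide into lysin-treated material and compare its activity with the same dose in buffer. If the whole suspension stays silent while the heat-killed cells respond, the sentence can stand, qualified as applying in the presence of lysin if the spike is masked.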